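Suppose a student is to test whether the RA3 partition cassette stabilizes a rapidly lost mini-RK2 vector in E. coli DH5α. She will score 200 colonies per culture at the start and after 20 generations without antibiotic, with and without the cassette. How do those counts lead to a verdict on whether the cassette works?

Reading equal counts as inactivity would condemn a working cassette. With loss probability p per generation and equal growth rates, retention is F(20) = F(0) × (1 − p)^20. Because p includes every source of loss, harm to the vector, probably silencing by spreading ParB, can cancel the benefit of partition. Even between lac operators, RA3 leaves only about a tenth of cells carrying plasmid, whereas adding backbone lacIq gives roughly two thirds. She should therefore flank the cassette with lac operators, put lacIq on the backbone, omit IPTG, and judge it against the matching empty vector.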